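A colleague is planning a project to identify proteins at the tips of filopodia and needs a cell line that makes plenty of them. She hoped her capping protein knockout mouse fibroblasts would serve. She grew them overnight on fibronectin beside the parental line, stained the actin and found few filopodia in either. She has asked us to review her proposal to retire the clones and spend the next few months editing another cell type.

Most people would first count more cells and, if nothing changed, switch lines. But further counts on fibronectin cannot settle this decision. On that coating, fibroblasts lacking capping protein build extra stress fibers and focal adhesions, while on bare glass or poly-L-lysine they can make numerous filopodia. She may already own the line she needs, and she should vary the surface before giving it up.

1. Set out uncoated coverslips and others treated with 0.01% poly-L-lysine for 30 minutes and rinsed in water. These are the deciding conditions. Include fibronectin, at 20 µg/mL for one hour, for comparison.
2. Seed the parent and at least two independent clones thinly on all three, since normal cells also respond to the surface. Hold serum constant, because its proteins make glass stickier.
3. Try fixation at 3, 6 and 18 hours, and adopt the first time at which every line has attached and parental spreading has leveled off. These times and the poly-L-lysine recipe may need adjusting.
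4. Fix gently for 20 minutes in prewarmed 4% paraformaldehyde, so that loose cells stay put.
5. Label with phalloidin and a vinculin antibody. Project confocal stacks to include raised filopodia, checking that the actin-rich knockouts do not saturate the detector.
6. Record filopodia per cell and their edge-to-tip lengths. Subtract parental from knockout values on each surface, then compare the differences.
7. Film cells on the weak surfaces to confirm that the projections grow outward, since retracting cells leave similar fibers behind.

If an excess appears on the weak surfaces, with heavy stress fibers and large adhesions on fibronectin, she should keep the clones and change the coating. The size of the increase is not well established, so her own counts must show whether it is enough for the project. The revised proposal should name the surface behind each claim.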